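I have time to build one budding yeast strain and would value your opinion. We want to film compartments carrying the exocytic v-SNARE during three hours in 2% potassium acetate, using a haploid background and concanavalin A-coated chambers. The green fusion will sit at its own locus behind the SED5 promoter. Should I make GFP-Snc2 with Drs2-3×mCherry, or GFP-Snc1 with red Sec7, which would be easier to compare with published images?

Consider how those published images are usually made. You would be borrowing a reporter while changing both its abundance and the state of the cell. A pattern can depend on either, and two related proteins that substitute for each other genetically need not respond alike.

Snc1's well-known bright bud membrane is largely a product of overexpression. With your promoter it is faint even during growth, and in acetate more than 95% of cells show only diffuse signal. Your films would suggest that hardly anything carries the v-SNARE. Sec7 adds a separate uncertainty, because it attaches to the Golgi from the cytosol. Starvation releases some such proteins, including clathrin, so you couldn't trust it without validation.

Build the first strain. The paralogs are not interchangeable here: identically tagged Snc2 remains bright on the reorganised trans-Golgi network, although the reason is not known. Drs2 spans the membrane and so cannot simply fall off. Keep a single GFP on Snc2's N-terminus, and don't swap the colours, since its mCherry fusion is dim.

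Start with growing cells, where you should see four to six Drs2 puncta, and expect these to give way to one to three larger foci in acetate. Record whole-cell stacks about every ten seconds, because overlap changes, and confirm for yourself that the Snc2 puncta carry Drs2.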